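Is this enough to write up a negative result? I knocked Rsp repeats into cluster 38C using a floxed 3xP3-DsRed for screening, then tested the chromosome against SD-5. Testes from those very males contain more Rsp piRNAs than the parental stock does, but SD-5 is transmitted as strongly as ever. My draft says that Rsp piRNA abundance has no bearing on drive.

Not yet, because DsRed is still in the cluster. Its strong promoter may alter transcript processing so that you count piRNAs that cannot do their job. That mechanism is unproven and markers need not always interfere, but your loxP sites make it easy to find out.

Cross to a Cre stock, recover chromosomes without red fluorescence, and breed Cre out. Use PCR to establish that DsRed left and Rsp stayed. Now rerun parental, red and excised lines in a common background, with ten or more males apiece, and resequence their testes. Score D/(D + wN), where D is SD offspring, N is non-SD offspring, and w is the SD to non-SD ratio from heterozygous females. The excised line is the one to believe.

Back it up by increasing RNAs from native Rsp. A kipferl mutant counts only after replicated sequencing shows higher Rsp piRNAs in testes of your drive genotype, and it affects other repeats too.

If the excised line overexpresses and still does nothing, write that this dose does not alter SD-5, and try other haplotypes.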